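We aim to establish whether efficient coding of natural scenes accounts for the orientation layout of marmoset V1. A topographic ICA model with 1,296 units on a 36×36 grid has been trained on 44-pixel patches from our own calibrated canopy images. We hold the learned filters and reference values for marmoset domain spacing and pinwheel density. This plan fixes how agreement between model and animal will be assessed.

The comparison will rest on where units look in the image. Marmoset V1 is smoothly retinotopic, but our grid is ordered by energy correlations, which preserve position only locally. Widely separated clusters may share a location while preferring orthogonal orientations. Grid statistics would then exaggerate agreement, and coverage would still look excellent.

1. Each filter will receive a Gabor fit. Units with mean absolute error greater than 12.5% of the filter's range will be omitted, which should cost under 5% of them.
2. The decisive figure will place every retained unit at its fitted (x, y), with a cyclic hue for orientation modulo 180° and no smoothing. The grid will appear beside it.
3. Units will be grouped into orientation bands of 45°, then 36°, then 30°.
4. The M centers in each band will be tallied in B equal spatial cells, choosing B near M.
5. Divergence from a regular lattice will be computed as D = Σ p log(pB), with p the fraction of centers in a cell and empty cells contributing nothing.
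6. Each D will be assigned a percentile from 10,000 sets of M points placed uniformly at random over the same area.

We will read a typical D as no detectable domains, and one in the bottom 5% as spacing more even than chance. Both weigh against marmoset-like organization, whatever the grid shows. Because uneven placement of all centers inflates D, a high value will count only if it also stands out after orientations are randomly reassigned among those centers. We will verify that the procedure recovers simulated domains with our unit count, field size and realistic receptive-field scatter.

We anticipate a salt-and-pepper map. That expectation rests on limited imagery, without the same test on animal recordings, so our configuration needs this direct check. Spacing and pinwheels will be compared only if domains persist in visual space. A failure will not be described as rodent-like, since rodent cortex lacks the domains seen on the grid.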